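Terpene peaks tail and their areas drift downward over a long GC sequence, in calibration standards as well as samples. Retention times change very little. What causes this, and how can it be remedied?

The likeliest cause is nonvolatile sample residue building up in the inlet liner and the front of the column. This creates active sites that adsorb or degrade terpenes, especially alcohols. Standards suffer because they pass over the same surfaces, while retention holds because the flow and most of the column are unchanged.

Work through these steps, injecting a fresh mid-level standard after each to see which one helps:

1. Replace the liner, septum and O-ring. Use a deactivated liner with little or no wool, since dirty wool is particularly active. This is often enough.
2. Trim 20 to 50 cm from the inlet end of the column, and replace the inlet seal if it is dirty. Cut squarely, reinstall at the correct depth and update your retention windows.
3. Check for leaks, clean or replace the syringe and inspect the split vent trap, particularly if areas remain low after the shape recovers.
4. Bake the column for 30 to 60 minutes within its isothermal limit, with carrier flowing. If tailing survives this and a further trim, replace the column.

For a quick diagnosis, inject an alkane together with a terpene alcohol such as linalool. If only the alcohol tails, the surfaces are active. If both do, suspect a poor cut, dead volume or heavy deposits. If a fresh vial restores the areas, evaporation through pierced caps is contributing. With MS detection, a dirty source can also reduce response, so check the tune.

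To prevent recurrence, centrifuge extracts, avoid the aqueous layer and interface, and dry them over sodium sulfate. Inject less or increase the split if sensitivity allows, finish each run with a hot hold and consider a guard column. Choose a chemically similar internal standard, because an alkane won't correct for adsorption of an alcohol.

Randomise sample order and run a check standard every ten injections. When it drifts beyond about 15%, service the inlet, recalibrate and rerun everything since the last passing check.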